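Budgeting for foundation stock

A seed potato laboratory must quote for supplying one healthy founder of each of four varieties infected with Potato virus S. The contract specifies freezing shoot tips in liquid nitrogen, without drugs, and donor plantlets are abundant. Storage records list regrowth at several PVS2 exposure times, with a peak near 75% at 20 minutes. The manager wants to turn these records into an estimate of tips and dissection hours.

A quote based on peak regrowth will be far too low, because that exposure may yield no clean plants at all. Budget for PVS2 treatment prolonged until about 3–5% of tips produce organized shoots after freezing. Locate this point by piloting 120, 135 and 150 minutes at 22°C for each variety. A compromise that keeps half the shoots generally keeps the virus, as do very brief exposures and long ones without freezing.

Next calculate the clean yield per tip, y, as the regrowth fraction multiplied by the fraction of regenerants that are clean. For a 95% chance of at least one founder, the number of tips is n = ln(0.05)/ln(1−y). Assuming 4% regrowth and a cautious one quarter clean, y is 0.01 and n is about 300. Four varieties then need about 1,200 tips, plus pilots, with the 95% applying to each separately. Divide by the hourly dissection rate to obtain labor.

The target and yield are weakly established, so allow for a repeat run. Include RT-qPCR of every regenerant at three months and confirmation after another three in the greenhouse.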